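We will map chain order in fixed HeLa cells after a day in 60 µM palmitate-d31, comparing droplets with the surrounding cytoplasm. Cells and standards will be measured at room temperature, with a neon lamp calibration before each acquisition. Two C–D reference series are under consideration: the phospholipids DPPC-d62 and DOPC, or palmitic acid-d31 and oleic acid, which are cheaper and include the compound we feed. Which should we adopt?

Reviewers often question whether small peak shifts are instrument drift, but your repeated lamp calibration deals with that.

The choice turns on what a standard has to imitate. When a measurement senses conformation, the standard must put its molecules in surroundings that produce the same conformations. Using the very compound supplied to the cells offers no such assurance, since cells build it into other molecules, and a dried blend organizes itself in its own way.

Here the demanding target is the droplets, which this treatment leaves ordered. The free acids give spectra that vary with ratio and so look like a working calibration, but they don't reproduce the droplets' narrow, downshifted band. They probably fail to mix completely. Retreating to the liquid, oleic-rich blends would make droplets seem too disordered and shrink the contrast you want to map.

Choose the phospholipids. One wouldn't guess it from droplets' mostly neutral contents, but these mixtures cover nearly the whole cellular range. Specify DOPC/DPPC-d62 ratios from 0 to 8 in increments of 0.5, mixed in chloroform and dried on calcium fluoride, with about ten positions compared per spot. Expect cytoplasm around 2–4 and droplets close to pure DPPC-d62. State also that droplets peaking below that end member will be reported as out of range, because the fit probably overstates their disorder.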